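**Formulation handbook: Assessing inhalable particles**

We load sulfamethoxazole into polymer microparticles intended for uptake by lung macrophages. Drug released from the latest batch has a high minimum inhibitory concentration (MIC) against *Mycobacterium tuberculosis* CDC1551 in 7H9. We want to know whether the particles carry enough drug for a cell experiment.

1. Retest released drug without vitamin B12, with 1 µM B12, and with B12 plus 1 mM methionine. Unlike 7H9, macrophages apparently provide B12. It represses MetE, the methionine synthase covering for CDC1551's defective MetH, so folate gets trapped and MICs plunge.
2. Require drug-free growth in each medium, because B12 alone can inhibit this strain.
3. Divide the B12-free MIC by the B12 MIC. A large shift that withstands methionine argues against starvation alone.
4. Run MetH-intact H37Rv alongside, since a loading sufficient for CDC1551 may fail elsewhere. Evidence is limited, so verify both in macrophages.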